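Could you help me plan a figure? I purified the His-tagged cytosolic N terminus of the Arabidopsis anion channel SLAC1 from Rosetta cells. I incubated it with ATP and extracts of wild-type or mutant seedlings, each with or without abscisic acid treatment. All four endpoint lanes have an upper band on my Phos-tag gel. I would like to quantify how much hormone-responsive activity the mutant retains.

Those four lanes cannot yet show that the mutant retains any. E. coli can phosphorylate a fragment that has no kinase domain, so your upper band may predate the assay. Evidence for this is limited, but your stock is easy to check.

1. Run the fragment alone, with and without phosphatase, on Phos-tag and ordinary gels. Look for a slow band that is specific to Phos-tag and fades with treatment.
2. If you find one, incubate the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂ at 37 °C until it stops fading. Skip this if your kinase requires priming.
3. Remove the phosphatase by Ni-NTA purification, dialyze into kinase buffer lacking phosphate and EDTA, and recheck.
4. Repeat all four reactions from one batch, adding time-zero samples and a no-extract control.
5. Calculate slow/(slow + fast) for every lane, and subtract the matching time-zero value.

The subtraction matters most, because even treated protein may remain partly shifted. Compare net gains with and without hormone within each genotype, on one gel.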